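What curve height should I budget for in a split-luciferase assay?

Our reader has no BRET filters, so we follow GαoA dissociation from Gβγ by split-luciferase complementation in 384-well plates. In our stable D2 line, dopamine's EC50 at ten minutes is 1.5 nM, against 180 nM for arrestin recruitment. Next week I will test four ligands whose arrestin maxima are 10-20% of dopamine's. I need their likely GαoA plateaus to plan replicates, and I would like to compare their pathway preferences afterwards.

Best answer: The usual estimate takes the known maximum and adds a little for amplification, giving perhaps 50%, but that ignores saturation of the sensor. With spare receptors, feeble activation can dissociate nearly all the responsive G protein, however you detect it. Budget for 95-100% of dopamine for all four ligands.

1. Gauge amplification from dopamine. It is over a hundred times more potent at GαoA than at arrestin in your cells, which points to a large reserve.

2. Run curves up to about 10 µM and fit with the top free. Weak agonists gain less potency between assays than dopamine does, so do not shift their dilution ranges a hundredfold.

3. Include aripiprazole. Findings vary between laboratories, and your sensor needs its own check. If this weak partial agonist matches dopamine, plateaus cannot rank efficacy, and extra replicates will not rescue them. Lower expression or earlier reads may bring partial responses back.

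4. Rank efficacy with arrestin or Gαi1. Read everything at ten minutes, since binding kinetics can imitate bias, and hold GRK2 constant, since it boosts arrestin recruitment.

5. Fit each pathway globally to the operational model:

   Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

   A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across ligands. When n = 1, the fractional plateau is τ/(1 + τ), so τ values of 20 and 100 give a barely distinguishable 95% and 99%.

6. Within each pathway, subtract dopamine's log(τ/KA) from each ligand's. Claim a preference only if those differences differ significantly between pathways. A full GαoA curve beside a small arrestin curve can be unbiased, and an undetectable response leaves bias unquantified.

7. Check any preference against a second G protein, such as Gαi1, because it may not carry over.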